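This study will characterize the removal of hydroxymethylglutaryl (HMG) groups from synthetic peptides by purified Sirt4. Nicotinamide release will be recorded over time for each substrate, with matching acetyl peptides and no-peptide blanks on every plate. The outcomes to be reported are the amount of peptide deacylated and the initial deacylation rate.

Product will be calculated as f × blank-corrected nicotinamide, and rates will be scaled likewise. For each peptide, f will be the deacylated product, quantified by HPLC against standards, divided by the net nicotinamide released under identical conditions over the same interval. Acetyl controls should give approximately 1.

Calibration is necessary because even an efficiently processed HMG peptide can stimulate unproductive NAD⁺ hydrolysis, which blanks without peptide cannot reveal. Assuming 1:1 could overstate deacylation about 2.5-fold. Uncalibrated HMG results will use f ≈ 0.4 and be marked provisional, as support for that value is sparse.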